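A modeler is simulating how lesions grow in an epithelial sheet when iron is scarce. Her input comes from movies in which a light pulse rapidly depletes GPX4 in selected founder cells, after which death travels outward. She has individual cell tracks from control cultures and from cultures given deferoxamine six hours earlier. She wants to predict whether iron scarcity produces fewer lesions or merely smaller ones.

Suppose n well-separated founders each die with probability p, and each death claims m neighbors on average. Expected lesion number is np, and expected total loss is np(1 + m). Predicting fewer lesions therefore hinges on how p responds to iron.

Founders probably draw on intracellular iron, which deferoxamine reaches poorly even with a six-hour head start. It can nevertheless shrink m by binding iron outside cells. Fitting those tracks could wrongly make p independent of iron and predict only smaller lesions.

To estimate p with internal iron restricted, collect new movies using membrane-permeable 2,2′-bipyridyl at 100 µM, present before the pulse and thereafter, alongside 0.1% DMSO. Register founders before their fluorescence is lost. At a common endpoint, compute p = dead founders / all founders. A lower p predicts fewer lesions over that interval.

Choose an interval that unlit, bipyridyl-treated cells tolerate, verify GPX4 depletion, and confirm protection with 3–5 µM ferrostatin-1 given beforehand, as bipyridyl also captures other metals. Support for this chelator gap is slim and mixed across laboratories, so estimate p under each before fixing the model.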